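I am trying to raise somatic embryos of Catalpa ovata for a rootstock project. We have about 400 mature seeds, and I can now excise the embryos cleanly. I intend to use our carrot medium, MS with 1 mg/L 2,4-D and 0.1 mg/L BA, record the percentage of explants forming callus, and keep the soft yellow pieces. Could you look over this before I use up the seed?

Add a cytokinin-rich alternative before committing your seed. In the related Catalpa bungei, mature embryos on a medium like yours tend to make brown callus that dies on transfer. With plenty of benzyladenine (BA) and a little naphthaleneacetic acid (NAA), over half make green callus. That evidence is narrow and may not extend to your species, so keep the carrot medium as a control.

Prepare MS with 0.2 mg/L NAA and 1.0, 1.5 or 2.0 mg/L BA. Give each medium three replicates of about 27 explants, in darkness at 25°C. At 20 days, record green, yellow and brown callus separately, because a single percentage counts dying tissue as success.

Save the compact green pieces as well as any healthy yellow ones. In C. bungei, embryogenic tissue appears only after two more media. First use DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA under 16-hour days. Then move yellow-green callus to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Adopt whichever starting medium eventually gives you embryos.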